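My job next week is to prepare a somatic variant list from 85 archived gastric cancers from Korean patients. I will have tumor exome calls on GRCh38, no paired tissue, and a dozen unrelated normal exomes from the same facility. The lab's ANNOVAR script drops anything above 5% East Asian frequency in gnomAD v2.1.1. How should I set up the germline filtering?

I should reannotate with gnomAD v4.0 or later, native to GRCh38, and never read a blank frequency as evidence of rarity. The older annotation can miss very common alleles, which then pass our cutoff and look like recurrent gastric cancer mutations. The direct evidence is narrow, amounting to one long in-frame LNP1 insertion, so I will keep both annotations and see what changes in our calls.

With Korean exomes and this setup, I can expect v4.0 exomes to remove roughly a quarter more distinct coding and splice variants. That might reflect omissions in the old annotation, perhaps from liftover, or artifacts in the new one. It does not establish better overall accuracy.

My order of work is as follows.

1. I will split multiallelic records, left-align and trim indels, and annotate, storing missing values separately from zero.
2. I will filter anything above 5% in East Asians in gnomAD exomes, gnomAD genomes, ExAC or 1000 Genomes, or above 5% in KOVA 2. One source is enough. The additional sources should add modestly to current exomes.
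3. I will tag those records, keep them in the file, and exempt known somatic hotspots. About half could be uncommon in our few normals, which would not make them somatic.
4. I will look up highly recurrent survivors and check the shortlist against KRGDB at 5%.
5. I will run the normals through our pipeline for comparison, and flag candidates when more than half their carriers have allele fractions of 40–60%. Without matched normals, these remain only possibly germline.

Among newly removed variants, those that are quality-flagged, sparsely genotyped or common only in exomes need review as possible artifacts. Those that pass quality filters and are common in genomes or local normals will stay off the somatic list.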